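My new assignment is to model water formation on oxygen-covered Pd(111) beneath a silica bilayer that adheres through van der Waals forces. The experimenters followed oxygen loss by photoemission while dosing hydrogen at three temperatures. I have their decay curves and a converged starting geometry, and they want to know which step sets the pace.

Nothing here tells me the film's sideways position during reaction, which could alter a barrier by something like 0.7 eV. Freezing it would hide that uncertainty and prevent lifting. I will compute one pathway with the film fully relaxed and another with its starting x and y fixed but z free. Both must include hydrogen passing through the film and water escaping. Each gets its own kinetic model, where I will scale forward and reverse constants together to see what controls oxygen loss. I will trust shared answers and report disagreements as ranges.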